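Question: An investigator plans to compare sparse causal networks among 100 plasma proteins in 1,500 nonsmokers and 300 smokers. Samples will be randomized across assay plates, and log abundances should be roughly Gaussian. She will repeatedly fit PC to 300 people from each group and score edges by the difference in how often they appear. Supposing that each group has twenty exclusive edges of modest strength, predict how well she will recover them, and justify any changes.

Model answer: Plate effects are the obvious concern, but randomization keeps them from tracking smoking status. More consequential is that unequal samples are brought down to a common size whichever way the comparison runs. An effect is detected less often when there are fewer observations, whether it is shared or exclusive. Levelling thus suppresses true differences along with those produced by unequal sensitivity.

The nonsmokers bear the entire reduction. Their twenty edges will score lower, and their ranking will probably be worse overall despite fewer shared edges intruding. She may conclude that smokers retain relationships that they actually lack. The smokers' twenty are detected as often as 300 people allow, while the frequency subtracted from them tends to fall.

She should compute three frequencies: from smokers bootstrapped at 300, nonsmokers bootstrapped at 1,500, and nonsmokers subsampled to 300 without replacement. Nonsmoker-only edges should be ranked by the second minus the first, preserving the power of the large group. Smoker-only edges should be ranked by the first minus the third, which usually equals, and sometimes exceeds, full-size bootstrapping in area under the ROC curve.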